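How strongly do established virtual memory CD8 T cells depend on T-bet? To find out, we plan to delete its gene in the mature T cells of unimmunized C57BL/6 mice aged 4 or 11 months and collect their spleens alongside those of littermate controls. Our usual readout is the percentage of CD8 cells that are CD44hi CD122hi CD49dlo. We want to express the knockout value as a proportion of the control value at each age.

Split the gate by Ly49 in every mouse, and calculate the ratio from Ly49− cells alone. The reason follows from what the cytometer adds together.

The gate frequency is G = V + R, where V is the frequency of virtual memory cells and R is that of Ly49+ CD8 regulatory T cells. Let deletion leave a proportion s of V. Since the Tregs do not appear to need T-bet, assume that R and the total CD8 pool stay roughly unchanged. Then:

G(knockout)/G(control) = (sV + R)/(V + R).

Writing the control's Ly49+ share as f = R/(V + R) gives:

Apparent loss = (1 − s) × (1 − f).

Thus, if Tregs hypothetically filled half the control gate, even complete loss of V would look like a halving. Moreover, R peaks near 11 months while V keeps growing, so f need not match between ages. Equal dependence on T-bet could then look unequal.

Obtain V directly through these steps.

1. Stain with clone 14B11 against Ly49C/F/I/H in an unshared channel, adding Ly49A and Ly49G2 for tighter exclusion.
2. Gate successively on live singlet lymphocytes, CD3+ CD8β+, CD44hi, and CD122hi CD49dlo, watching for altered CD122 brightness after deletion.
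3. Separate Ly49− from Ly49+ events, with naive CD8 and NK cells as the respective references.
4. Calculate V = G × (1 − f) using each animal's own f, and report both fractions per spleen as well.
5. Stain a fixed portion for Helios rather than Foxp3. Expect strong enrichment among Ly49+ cells, although they are not pure Tregs.

Other groups have obtained mixed results, so test the assumption behind this derivation by checking whether Ly49+ numbers hold steady in your knockouts. Germline deletions and other strains need their own validation.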